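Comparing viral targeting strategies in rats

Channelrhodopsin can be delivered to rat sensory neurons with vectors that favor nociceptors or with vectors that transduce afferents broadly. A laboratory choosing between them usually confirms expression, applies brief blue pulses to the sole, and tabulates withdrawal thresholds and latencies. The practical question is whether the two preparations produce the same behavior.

The answer can depend on how quickly the light rises. Sudden illumination makes afferents fire together, and preparations that look alike under that drive may diverge under gradual stimulation. A complete comparison includes pulses and ramps.

Clamp the source and hold the spot size constant. Program intensity to climb linearly from zero over 15 s, switching off when the paw lifts. As a starting point, select one slope for both groups that brings the faster group to withdrawal in 1–2 s. Counterbalance at least seven ramps per rat with the pulses, allowing rests of two minutes or longer.

Draw cumulative latency curves for each waveform, retaining nonresponses as censored observations. Then give every rat two ramp scores: its median latency and its standard deviation divided by its mean. Compare vectors on both, since erratic responding within an animal is itself a difference in behavior.

Support for this approach comes from limited work in mice, so pilot it in rats. Expose opsin-negative animals to the whole ramp to check for heating, and remember that opsin desensitization may also influence late responses.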